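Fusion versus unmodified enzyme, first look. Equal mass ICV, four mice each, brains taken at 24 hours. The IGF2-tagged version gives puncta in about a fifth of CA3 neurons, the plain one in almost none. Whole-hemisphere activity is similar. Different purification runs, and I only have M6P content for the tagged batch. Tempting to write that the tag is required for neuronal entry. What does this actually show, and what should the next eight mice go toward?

It shows that this tagged preparation gives more detectable CA3 neuronal puncta at 24 hours than this untagged preparation. It doesn't show that the tag is required, because tag and batch are confounded: the plain enzyme might simply be poorly phosphorylated. It might also just be slower, since ICV enzyme can sit mainly around vessels for the first day and show in neurons only after about two. Similar hemisphere activity argues against a gross delivery difference, but says little about which cells hold the enzyme. I'd write, "At 24 hours, the IGF2 fusion preparation produced puncta in approximately 20% of CA3 neurons, compared with almost none for unmodified enzyme, despite similar hemisphere activity."

I'd put the next eight mice toward a later collection with matched preparations, in this order:

1. Measure M6P, specific activity and aggregation for both batches side by side. If the plain batch is low in M6P, make a comparable one before injecting anything. Check that your detection method sees both proteins equally.
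2. Compare uptake in cultured neurons over roughly 1 to 100 nM, alone, with 5 mM M6P and with excess IGF2. Fusion uptake that survives M6P but falls with IGF2 supports a tag-mediated route. IGF2 can also hinder M6P-dependent uptake, so you need both competitors.
3. Inject four mice per protein at equimolar doses, ideally from fresh parallel purifications, and collect at 48 hours or later. Your enzyme's timing is uncertain, so I'd choose 72 if its signal lasts that long after washout in culture. Count blind with NeuN and LAMP1 in confocal stacks, scoring vessels separately and treating each mouse as one replicate. Match section levels and distance from the ventricle, since CA3 exposure depends heavily on position.

If the difference holds, you can say that the tag enhances neuronal delivery. If the plain enzyme catches up, the tag isn't required, and timing or batch quality probably explained the first result.

Should the difference survive both checks, spend a later cohort on mechanism, with four receiving the fusion and four a version whose tag binds the IGF2 receptor poorly. That is cleaner than coinjecting IGF2, which has its own signalling effects. Even then, I'd use "enhances", since the plain enzyme may enter at other doses or below your detection limit.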